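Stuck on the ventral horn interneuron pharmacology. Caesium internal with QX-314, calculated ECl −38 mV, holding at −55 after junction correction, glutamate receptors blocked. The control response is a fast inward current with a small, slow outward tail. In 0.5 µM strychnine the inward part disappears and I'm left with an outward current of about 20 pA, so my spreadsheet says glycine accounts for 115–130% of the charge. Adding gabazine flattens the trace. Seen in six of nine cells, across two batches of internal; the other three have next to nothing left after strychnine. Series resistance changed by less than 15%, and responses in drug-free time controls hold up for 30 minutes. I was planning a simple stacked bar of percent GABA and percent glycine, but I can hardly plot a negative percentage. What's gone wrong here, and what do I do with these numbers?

Probably nothing has failed: the two currents seem to reverse on opposite sides of −55 mV. Outward GABA charge then cancels some inward charge, pushing glycine above 100%. KCC2 may keep chloride lower at dendritic GABAergic synapses, or poor dendritic clamp may shift their apparent reversal. The reversals don't separate in every preparation, so confirm it in yours.

Drop the stacked bar and plot signed charge at −55 mV for all nine cells: control minus strychnine for glycine, and strychnine minus both blockers for GABA. Report a detectable GABA component in six, since the other three may simply have been near reversal.

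Next, measure each component from −95 to +5 mV in every cell, correcting voltages for series resistance before subtracting. Take each curve's zero crossing as its reversal and its slope at −55 as its conductance. A positive shift in GABA reversal with 10 µM VU0463271 would implicate KCC2. If you need percentages, use each component's share of the summed conductance. Even at 0 mV, where both currents are outward, unequal driving forces would overstate GABA's share.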